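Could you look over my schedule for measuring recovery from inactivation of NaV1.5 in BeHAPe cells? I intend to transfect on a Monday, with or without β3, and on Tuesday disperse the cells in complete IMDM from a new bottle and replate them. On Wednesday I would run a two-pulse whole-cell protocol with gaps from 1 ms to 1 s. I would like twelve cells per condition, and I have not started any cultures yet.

A recovery curve needs a seal that lasts through every pulse pair, and BeHAPe cells dispersed in fresh medium bleb too badly to record. They remain smooth in conditioned medium, so make that first.

Grow a 100 mm dish of the line to confluence in IMDM with 10% fetal calf serum. Leave it one further week, then collect the medium, put it through a 0.22 µm filter and refrigerate it at 4 °C.

On your Tuesday, use this for the wash, the resuspension and the replating, including for cells given β3. If shear also provokes blebs, as seems likely, light pipetting will spare more cells. One serviceable approach is to lift with Versene, wash and resuspend, strain immediately through 10 µm nylon mesh and finish with a few slow strokes.

On Wednesday, bring out dishes singly and choose smooth cells. Progress will be slow even then, so spread your twelve cells per condition over several transfections, and postpone the first until the medium is in hand.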